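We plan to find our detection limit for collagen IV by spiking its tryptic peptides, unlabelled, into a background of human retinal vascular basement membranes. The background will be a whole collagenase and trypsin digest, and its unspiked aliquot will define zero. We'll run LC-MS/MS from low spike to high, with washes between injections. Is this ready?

Carryover would be most people's concern, but your run order and washes address it.

What troubles me is relying on a destructive treatment to make a blank. Breaking up something plentiful often leaves recognisable pieces. Even protease-digested brain sections can take up fresh antibody stain, possibly because binding sites survive. Here, collagen IV's NC1 domains probably come through collagenase, so native peptides could swamp your small spikes and make sensitivity look poor.

Your background will be rich in collagen IV signal. In this whole digest it remains a leading component, at roughly 13–21% of matrix peak area, even with an ordinary tryptic search. Run an unspiked aliquot first, expecting α1 at about twice α2, then build the curve with isotope-labelled peptides that you can distinguish from the native ones.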